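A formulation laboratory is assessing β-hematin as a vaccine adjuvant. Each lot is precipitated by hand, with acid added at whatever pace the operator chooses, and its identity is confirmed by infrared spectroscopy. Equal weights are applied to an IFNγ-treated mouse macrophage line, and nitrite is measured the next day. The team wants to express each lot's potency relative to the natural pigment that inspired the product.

For similarly shaped crystals of size L and density ρ, area per mass scales as 1/(ρL). Quick precipitation shrinks L, which probably explains why aggregated nanocrystals roughly triple the IFNγ response while parasite-sized synthetic crystals double it. Because a tenfold size change shifts activity so modestly, this scaling cannot correct results. Size must therefore be fixed physically: acidify dropwise while stirring, anneal at 70°C, and verify 0.8–1.0 µm by electron microscopy. Geometry also omits natural pigment's lipids, which sparse evidence suggests can make it stronger than acid-precipitated material. Relative potency thus requires assaying both together at equal heme.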